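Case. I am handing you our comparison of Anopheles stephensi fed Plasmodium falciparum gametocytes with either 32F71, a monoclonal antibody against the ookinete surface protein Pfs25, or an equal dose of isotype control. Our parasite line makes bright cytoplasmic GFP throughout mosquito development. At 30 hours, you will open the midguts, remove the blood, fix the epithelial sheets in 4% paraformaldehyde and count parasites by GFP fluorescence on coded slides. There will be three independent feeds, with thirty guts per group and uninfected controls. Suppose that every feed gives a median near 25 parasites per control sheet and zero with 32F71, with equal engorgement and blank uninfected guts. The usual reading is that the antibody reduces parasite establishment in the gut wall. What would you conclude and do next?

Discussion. Your result would be a loss of green objects, so I first need to ask whether the antibody could hide parasites that are alive and in place. That would be a real worry if we detected them by staining Pfs25, because the fed antibody might occupy the epitope. Here the signal is cytoplasmic GFP, which an antibody on the surface has no obvious way to mask. The controls also show that fluorescence survives fixation, and the blank uninfected guts argue against our counting autofluorescence.

Could the treated mosquitoes simply have received fewer parasites, or suffered from the added immunoglobulin? Equal engorgement and the matched isotype dose answer those points well. Coded slides and the same outcome in three independent feeds leave little room for counting bias or one bad culture.

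A subtler possibility is that coated ookinetes enter the epithelium, die and lose their GFP, or attach so weakly that they leave with the blood. Either would look the same as never reaching the wall. That would undermine a claim that the antibody specifically blocks entry, but a parasite that dies or washes away has not established itself, so your reading survives.

Timing deserves a thought too, since from general knowledge of this parasite, invasion is still under way at around 30 hours. Delayed ookinetes could in principle arrive later. However, they have only a limited time before the meal is digested and expelled, and antibodies to Pfs25 are known to reduce oocyst numbers. Delay alone is an unlikely explanation for a repeated fall from 25 to zero, although a zero median does not mean that every gut is clear.

I would therefore conclude, with high confidence, that 32F71 strongly reduces parasite establishment in the gut wall as measured at 30 hours. I would run the comparison as you designed it and, given those results, write it up with the individual counts and the proportion of infected guts for each feed, leaving open which step the antibody interrupts. That conclusion needs no further experiment.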